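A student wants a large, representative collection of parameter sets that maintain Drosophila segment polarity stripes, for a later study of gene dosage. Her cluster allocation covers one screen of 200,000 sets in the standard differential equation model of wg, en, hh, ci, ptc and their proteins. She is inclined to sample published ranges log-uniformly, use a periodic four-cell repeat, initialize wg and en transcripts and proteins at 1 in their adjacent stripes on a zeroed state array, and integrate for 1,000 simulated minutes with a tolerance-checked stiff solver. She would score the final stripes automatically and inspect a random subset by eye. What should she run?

Log-uniform sampling suits parameters spanning orders of magnitude, provided that representative is understood relative to those ranges. The four-cell repeat matches the pattern's period, the checked solver makes numerical artifacts unlikely, and visual inspection should catch a scoring rule that accepts bad stripes. Even a success rate of a few per thousand would provide hundreds of sets.

The weaker point is the starting state. A parameter set capable of maintaining stripes will be counted only if the simulation reaches its striped state. On a zeroed array there is initially no Ci activator, Ci repressor, Patched or Hedgehog. While these accumulate, wg lacks its Ci input and may decay, and Wingless can switch on en on the wrong side of its stripe because the repressor is absent. Sets that would hold a complete pattern indefinitely could therefore fail in the opening minutes.

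The screen would probably still return convincing stripes, but it risks favoring rapid Ci accumulation or strong wg self-activation. Inspecting final patterns would not reveal that bias, and it could matter for the dosage study, since self-sustaining wg may make the collection look unusually insensitive to hh, ptc and ci. The size of the loss is uncertain, but longer integration is unlikely to recover sets that have settled into another stable state.

She should run the screen from a complete prepattern, keeping wg and en as planned, adding hh and its protein in the en cell, and placing ci, ptc and their proteins at moderate levels in the other three, with Ci activator favored in the wg cell and repressor present in its anterior neighbor. Any constant basal input to ci belongs at its nonzero model value. Reserving about one percent of the allocation to rerun successful sets from the original zeroed start will then show which depend on initialization, without excluding them from the collection.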